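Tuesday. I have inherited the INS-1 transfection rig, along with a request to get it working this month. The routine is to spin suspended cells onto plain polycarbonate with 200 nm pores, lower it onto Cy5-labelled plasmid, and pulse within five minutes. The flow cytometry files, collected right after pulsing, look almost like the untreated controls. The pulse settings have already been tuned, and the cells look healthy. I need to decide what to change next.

The label is missing from the start, so my problem is entry. I had pictured the spin pressing each cell tightly over its pores, but a seal probably needs adhesion too, and five minutes on plain polycarbonate offers little. More voltage could simply damage poorly sealed cells. PVP is no better, and fibronectin seems not to help this quickly, though the evidence for that is slim.

I will therefore change the surface first, ordering about 12 nm of alumina by atomic layer deposition at 90 °C. That should improve uptake dramatically.

I will run coated and plain membranes together, with about 2,700 cells/mm², one minute at 200g, 0.2 mg/ml plasmid in water, and identical pulses and delay. Untreated and pulse-only samples go alongside. I will read Cy5 immediately, reseed known numbers, and check expression and absolute counts at 48 hours, since better delivery may cost me cells.

Sealing is only the likely explanation. I will also inspect spare membranes after five hours, looking for individual spreading or clumps.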